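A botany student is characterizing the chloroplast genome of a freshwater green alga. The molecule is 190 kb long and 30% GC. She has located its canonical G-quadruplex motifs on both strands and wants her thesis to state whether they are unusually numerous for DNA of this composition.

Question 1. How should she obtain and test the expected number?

She should randomize the genome within fixed, non-overlapping 1-kb intervals, conserving each interval's dinucleotides, and scan 1,000 reassembled versions with her original settings. Their mean is the expectation. To get p, she adds one to the number of versions with at least her count and divides by 1,001.

Question 2. Why might randomizing the whole molecule give a different verdict?

Motifs become much likelier as local guanine content rises. Mixing the whole molecule flattens any G-rich regions and sets the expectation too low. In AT-rich bacteria, this explains most apparent enrichment. Whether chloroplasts behave alike is less certain, so she should run both randomizations and see whether guanine runs outside motifs remain unusually dense up to a kilobase away.

Question 3. What may she conclude if only the whole-molecule test is significant?

She may conclude that the motifs share their excess with the surrounding DNA, and she should not claim enrichment. Their function and folding remain undetermined. Rerunning at 200 bp shows how much scale matters, although intervals that small can hide a real effect.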